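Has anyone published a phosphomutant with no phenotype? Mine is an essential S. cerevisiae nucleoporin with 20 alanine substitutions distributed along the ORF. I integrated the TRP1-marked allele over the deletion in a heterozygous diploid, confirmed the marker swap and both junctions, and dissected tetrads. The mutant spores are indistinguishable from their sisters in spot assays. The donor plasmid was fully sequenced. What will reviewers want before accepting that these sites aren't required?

They should want the sequence from the spores you spotted. An allele can land in the right place yet shed substitutions, because the other chromosome supplies a wild-type template. Your healthy mutant may therefore be partly wild type, which neither junction PCR nor donor sequencing would reveal.

Sequence the complete ORF from haploid genomic DNA, using several independent transformants, and confirm all 20 changes before interpreting the spots. Should sites persistently revert, test deletion haploids carrying the full allele under its native promoter on a CEN plasmid. Verify that allele too, and include a wild-type control on the same vector.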